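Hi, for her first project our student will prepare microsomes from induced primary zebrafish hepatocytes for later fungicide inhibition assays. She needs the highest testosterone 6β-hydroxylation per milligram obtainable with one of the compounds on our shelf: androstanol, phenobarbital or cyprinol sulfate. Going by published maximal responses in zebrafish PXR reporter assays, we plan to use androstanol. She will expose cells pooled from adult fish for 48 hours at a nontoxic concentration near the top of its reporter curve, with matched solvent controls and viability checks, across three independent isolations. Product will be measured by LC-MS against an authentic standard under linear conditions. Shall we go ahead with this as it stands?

The measurement looks sound to me. An authentic standard and linear conditions support the rates, solvent and viability controls cover the obvious exposure artefacts, and three isolations capture preparation variability. But those checks can only tell me whether androstanol induces activity, and she needs the best of three compounds.

Choosing it assumes that the largest reporter response gives the strongest sustained PXR activation in hepatocytes, then the most CYP3A, then the most active microsomes. I trust the first step least. Reporter assays commonly put the receptor, or just its ligand-binding domain, in a mammalian cell line with little metabolic capacity. Primary hepatocytes readily oxidize and conjugate steroids, and androstanol has a hydroxyl group available for glucuronidation or sulfation. A concentration near the top of its reporter curve could therefore fall below the active range early in the 48 hours.

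Could either rival then overtake it? Phenobarbital is used at much higher concentrations and is metabolized slowly, so a weaker signal could persist throughout, although its induction of fish P450s is inconsistent. Cyprinol sulfate is a charged, native bile salt that depends on uptake transporters. A reporter line may understate its effect unless it was supplied with one, whereas fresh hepatocytes are equipped to take it up, though they also export it. I cannot say which wins, but there are credible ways for the ranking to reverse.

Residual androstanol might also inhibit testosterone turnover, but washing and microsome isolation should reduce that, and it worries me less than the ranking.

The risk of committing her to an inferior inducer is substantial, and all three are already on the shelf. I would first split one isolation among them and solvent, at a few nontoxic concentrations with medium renewed at 24 hours, then use whichever gives the highest 6β-hydroxylation per milligram for the three preparations.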